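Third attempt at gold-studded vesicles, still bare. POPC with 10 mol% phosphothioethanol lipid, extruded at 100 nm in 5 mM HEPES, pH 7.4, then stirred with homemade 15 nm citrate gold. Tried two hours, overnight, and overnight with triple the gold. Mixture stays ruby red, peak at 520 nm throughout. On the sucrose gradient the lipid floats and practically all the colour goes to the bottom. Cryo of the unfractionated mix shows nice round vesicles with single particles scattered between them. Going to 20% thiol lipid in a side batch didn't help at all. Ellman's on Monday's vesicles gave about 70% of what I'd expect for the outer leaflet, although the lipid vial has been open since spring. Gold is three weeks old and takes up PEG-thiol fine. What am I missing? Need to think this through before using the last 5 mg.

My best bet is electrostatic repulsion, and I'd fix it by making the vesicles positive. Phosphothioethanol lipid is anionic, as is citrate gold, and 5 mM HEPES screens so little that they probably never get close enough to bond. Going to 20% added more charge along with the thiol. Your Ellman's result argues against serious oxidation, and the PEG-thiol test says the gold is fine.

Test this on leftover vesicles before touching the 5 mg. Their zeta potential should be clearly negative. Mix small aliquots with gold, then add NaCl to 0, 10, 20, 40 and 60 mM. Run gold alone and gold with plain POPC vesicles alongside, since citrate gold starts aggregating in this range and can also stick to PC. After two hours, float the samples that are still red. You want colour moving with the thiol vesicles more than with the controls. Trust that over the spectrum, because well-spaced bound particles barely shift the peak. Check lower fractions for lipid too, as just a few 15 nm particles can sink a vesicle.

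Unless salt alone does the job, make a 1 mg batch of POPC, DOTAP and thiol lipid, starting at 65:25:10 by mass, which uses only 100 µg of your stock. Confirm that it's positive, then stir with gold for two hours. Include a thiol-free version, since DOTAP binds gold by itself, and start at about ten particles per vesicle to limit bridging.

If you can't add DOTAP, titrate the vesicles with HCl until they turn positive, possibly near pH 2. Add them to the gold in portions, stir for two hours and dialyse overnight against cold buffer. Never acidify the gold alone, as it aggregates.

The second possibility is access. That thiol sits low among the choline headgroups, where small Ellman's reagent can reach it more easily than a particle can. If reversing the charge doesn't give stable binding, switch to 1 to 2 mol% DSPE-PEG2000-thiol, which tackles both problems. Maleimide gold on a PEG spacer is the fallback if you must keep your present lipid.

Meanwhile, split the remaining lipid into small glass vials under argon at -20 C. Repeat Ellman's on the day of the salt series, so that ageing vesicles don't give you a false negative.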